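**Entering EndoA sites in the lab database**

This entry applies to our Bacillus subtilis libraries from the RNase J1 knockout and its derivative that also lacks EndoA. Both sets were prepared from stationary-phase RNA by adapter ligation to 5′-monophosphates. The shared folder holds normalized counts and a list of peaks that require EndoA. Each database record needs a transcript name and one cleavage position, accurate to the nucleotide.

1. Provisionally record each cut 2 nt upstream of where its first peak implies. EndoA leaves an unligatable 5′-hydroxyl at +1. In this background, an unidentified activity removes two nucleotides, creating a ligatable monophosphate at +3.
2. Review peaks just downstream before adding records, because repeated trimming gives one cut several peaks.
3. Confirm +1 by end-enriched sequencing with cDNA circularization, because it captures ends regardless of phosphorylation.
4. Keep sites that lack ligation reads at +1, because the true cut should be nearly blank in these libraries.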